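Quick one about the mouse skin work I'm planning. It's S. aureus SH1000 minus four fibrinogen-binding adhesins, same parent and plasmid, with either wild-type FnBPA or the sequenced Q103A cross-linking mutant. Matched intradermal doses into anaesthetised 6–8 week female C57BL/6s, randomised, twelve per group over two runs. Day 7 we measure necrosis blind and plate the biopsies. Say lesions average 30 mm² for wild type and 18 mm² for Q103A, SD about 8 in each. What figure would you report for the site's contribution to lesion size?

The strains share a parent and plasmid and differ at one residue, with matched doses, randomisation and blind scoring, so the difference in means is the right estimate. That is 30 minus 18, or 12 mm². With an SD of 8 and twelve mice per group, the standard error is about 3.3 mm², giving a 95% interval of roughly 5 to 19 mm² and a p value near 0.001. Include run as a blocking factor in the final analysis.

I'd report that Q103A reduces day 7 lesion area by 12 mm² (95% CI about 5–19), or about 40% relative to wild-type FnBPA, in this adhesin-deficient SH1000 background.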